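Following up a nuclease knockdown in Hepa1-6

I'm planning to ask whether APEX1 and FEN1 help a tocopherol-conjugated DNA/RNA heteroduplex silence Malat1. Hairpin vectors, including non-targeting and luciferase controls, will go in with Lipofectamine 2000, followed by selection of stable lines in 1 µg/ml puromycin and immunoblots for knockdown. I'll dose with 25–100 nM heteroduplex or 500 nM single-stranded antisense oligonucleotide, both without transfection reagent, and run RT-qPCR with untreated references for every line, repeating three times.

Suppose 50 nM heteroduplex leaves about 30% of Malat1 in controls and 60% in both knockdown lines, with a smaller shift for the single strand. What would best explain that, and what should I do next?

The best explanation is that APEX1 and FEN1 each support silencing, with the heteroduplex depending on them more than the single strand does. Next, rescue each line with hairpin-resistant wild-type or catalytically inactive enzyme, and follow intracellular loss of the RNA strand relative to the DNA strand.

Separately selected lines can differ in oligonucleotide uptake, but consider how large that difference would need to be. On a simple saturating dose-response curve, moving from 30% to 60% remaining takes roughly a three- to fourfold fall in effective dose. Selection would have to produce that by chance in both knockdowns while sparing both controls, despite identical handling. That is unlikely, particularly with pooled lines, and your untreated references already correct for differences in baseline Malat1.

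The smaller single-strand shift fits a role in something the duplex particularly needs, such as removal of its complementary RNA, although knockdown alone does not identify the step. Rescue by only the active enzymes, together with slower RNA-strand removal in the knockdowns, would support that mechanism.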